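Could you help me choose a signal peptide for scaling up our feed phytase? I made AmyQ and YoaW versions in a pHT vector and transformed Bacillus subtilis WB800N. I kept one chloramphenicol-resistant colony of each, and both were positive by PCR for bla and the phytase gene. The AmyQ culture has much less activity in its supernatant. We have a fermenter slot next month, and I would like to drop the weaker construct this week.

The customary move is to accept resistance plus PCR and compare yields, but your two clones may differ in gene dosage as well as signal peptide. WB800 and WB800N inherited a pBR322-derived plasmid at ispA, which the usual genotype leaves out. It supplies bla, the ColE1 origin, much of tetA, and cat, with neo inserted into cat in WB800N. Your bla band is thus expected without transformation. Your vector can also recombine there, leaving just its marker or an integrated cassette that passes phytase PCR.

Ideally, repeat the comparison in KO7, which lacks these remnants. Delete wprA too if you need the same eight extracellular protease deletions. If the schedule ties you to WB800N, do this:

1. Restreak several colonies per construct, and include untransformed WB800N in every test.
2. Amplify across a vector-insert junction. This establishes that the cassette is present, though not its location.
3. Patch onto neomycin. Sensitivity suggests that vector cat replaced the interrupted copy, but resistant clones may still be integrants.
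4. Treat cells with 1 mg/mL lysozyme for 30 minutes at 37 °C, then miniprep.
5. Run each preparation uncut and digested beside its original plasmid. This is the deciding test. Require free plasmid and all expected fragments, both absent from the host.
6. If there is too little DNA, transform it into E. coli and digest several recovered plasmids. Trust this less, since rare excised circles also transform.
7. Freeze only passing clones, compare their activities, and repeat the plasmid check after expression or any drop in yield.

An integrated copy can accompany free plasmid. If that matters for production, test chromosome-vector junctions or assemble the genome de novo.

How often integration happens, and how much yield it costs, have not been measured. YoaW may really suit your phytase better, and comparing verified clones will tell you.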